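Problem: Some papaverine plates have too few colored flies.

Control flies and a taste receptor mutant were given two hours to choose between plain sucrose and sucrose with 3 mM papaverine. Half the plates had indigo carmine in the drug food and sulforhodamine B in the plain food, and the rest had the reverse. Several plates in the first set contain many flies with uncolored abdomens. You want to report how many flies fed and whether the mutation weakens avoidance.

Most people would first drop the poorly feeding plates, average the rest and starve the next batch longer. That misses a likely cause, which is that papaverine can reduce the visibility of indigo carmine over time. When the drug food is blue, its consumers can look unfed, while flies that sampled both foods can look red. Even plates that pass the cutoff may overstate avoidance, and averaging across the swap removes only half of that bias.

For the existing counts, use only plates where papaverine was red, or repeat the experiment. On the others, regard avoidance as probably inflated and participation as a minimum. Do not relabel blank flies as papaverine feeders. Some may really have gone hungry, and mixed feeders would still be hidden among the red flies.

Run future assays this way.

1. Stop swapping dyes. For both genotypes, always add 0.5 mg/mL sulforhodamine B to the papaverine food and 0.25 mg/mL indigo carmine to the plain food, alternating their sides. This change matters most.
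2. Include plates with plain sucrose in both colors for each genotype, because dye preference now needs its own measurement.
3. Make fly-free samples of each dye with and without 3 mM papaverine. Inspect them fresh and again after the whole storage and assay time. Do likewise before swapping dyes with any unfamiliar compound, and keep a fading dye out of its food.
4. Offer each colored food by itself and dissect the guts. Use the fly-free samples to help distinguish fading from low intake.
5. Compute (red − blue)/(red + blue + purple), which is negative for avoidance. Report participation as colored flies over total flies, and accept plates reaching 50%.

The evidence is a qualitative observation from two-hour assays in 0.75% agarose with up to a few millimolar papaverine. Steps 3 and 4 check your own conditions, but no correction factor is available.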